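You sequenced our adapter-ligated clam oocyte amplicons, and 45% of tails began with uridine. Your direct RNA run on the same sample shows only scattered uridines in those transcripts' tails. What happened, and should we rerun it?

I wouldn't repeat either run, since each would keep its biases. The likeliest explanation is that the amplicons overstate U at the start of the tail, which ligation-PCR can do for reasons that aren't clear. However, direct RNA basecalling is unreliable in and around poly(A), so it could miss a real U, and its scattered Us may be errors.

- First, compare both datasets with your clams' genomic sequence. If the T is templated, the tail boundary needs correcting.
- Next, check whether a primer or leftover adapter base supplies it.
- Then split the amplicons by tail length. Ligation and PCR can enrich short uridylated tails, while standard direct RNA capture misses very short or U-ended ones.

If those checks don't settle it, run ribodepleted RNA-seq on the same RNA. A few dozen reads spanning each transcript's junction can distinguish 45% from a few percent. A fresh ligation with a different adapter, unique molecular identifiers and a plain poly(A) spike-in can help trace an artefact, but may share the bias. Until an independent method agrees, report the 45% as an amplicon observation that may be technical.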